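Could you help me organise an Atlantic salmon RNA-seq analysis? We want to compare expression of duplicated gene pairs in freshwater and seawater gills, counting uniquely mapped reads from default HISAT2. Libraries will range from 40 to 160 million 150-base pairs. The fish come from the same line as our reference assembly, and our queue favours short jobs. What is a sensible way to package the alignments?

Divergence from the reference is what most people would ask about, but using the same line largely takes care of that. I would think harder about the pull towards short jobs. When software builds up knowledge as it reads, cutting its input short changes what it knows when it makes each call.

HISAT2 builds up a list of splice sites. In human data, dividing a library increases the reads reported as unique, probably because a shorter list offers fewer rival locations. In your fish, the rival could be the other copy of a duplicated gene, so you might confidently assign reads to one copy when they fit both. That is a suspicion for salmon, and I wouldn't borrow the human size of 1–2%.

Plan around the possibility that chunking disguises multimappers as unique reads. Use as few multithreaded processes per library as the queue allows, with consistent chunking across both treatments. First align one representative library whole and at the smallest and largest chunk counts you might use. Compare unique reads, secondary alignments and the count ratios within your gene pairs, since alignment rate may show nothing. If the ratios move enough to matter, request longer jobs and align every library whole.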